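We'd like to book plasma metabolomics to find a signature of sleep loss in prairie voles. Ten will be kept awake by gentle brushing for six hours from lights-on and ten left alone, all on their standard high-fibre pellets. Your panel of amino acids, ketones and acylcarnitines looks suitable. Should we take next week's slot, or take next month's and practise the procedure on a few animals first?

The choice turns on something upstream of our instrument. Your groups will differ in activity and possibly in meals, as well as in the state you care about. When a treatment disturbs the balance between fuel taken in and fuel burned, it acquires the chemical signature of that imbalance, which can be highly reproducible and quite unspecific.

Ketones and many acylcarnitines rise when an animal draws on fat. If brushed voles run short, we could hand you a convincing profile of sleep loss that is largely a profile of fasting.

I can only suspect this in voles, which sleep and feed in short bouts around the clock. Mice on your schedule can end up about 5% lighter with unlimited chow, but even there the picture is mixed, with intake steady in one setting and over twice normal in another.

Please take the later slot and use the practice to check. Put each vole on the balance at sampling time on two ordinary days and again after treatment, and measure pellets eaten in both groups, recovering fragments from the bedding. Where brushing increases eating, match rations or withhold food from everyone, without assuming that this excludes a shortfall. Where it reduces weight, pair-fed controls won't suffice. Send us a third set from undisturbed voles fasted to a comparable loss, with free water and recorded sleep, bled at the same hour before any refeeding. We'll then look for metabolites that distinguish the brushed animals from both sets of controls.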